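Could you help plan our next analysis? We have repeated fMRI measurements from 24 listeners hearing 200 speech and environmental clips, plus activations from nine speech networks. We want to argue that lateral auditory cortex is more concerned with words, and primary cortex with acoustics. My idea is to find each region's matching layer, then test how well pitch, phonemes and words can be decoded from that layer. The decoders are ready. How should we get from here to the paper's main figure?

Your decoding results will inherit whatever decides the layer, so settle that first. Regression can ignore a layer's surplus features, whereas representational similarity analysis (RSA) is penalized by them. One might send you to a phoneme-rich layer and the other to a word-rich one, with both choices highly repeatable across listeners. Neither metric has been established as the right one.

1. Obtain regression assignments. Predict each voxel from time-averaged activations with cross-validated ridge. Divide squared held-out correlations by the product of measured and predicted response reliabilities. Take the median winning layer per region and listener.

2. Obtain RSA assignments. Build matrices of one minus Pearson correlation between clip patterns. Select the layer with the highest Spearman correlation to each listener's regional matrix, and evaluate it on withheld clips. For a ceiling, correlate each listener's matrix with the others' mean.

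3. Retain networks that outpredict a spectrotemporal filterbank. Express assignments as (index − 1)/(number of layers − 1), averaged over listeners.

4. Before decoding anything, correlate those depths between metrics across all network-region pairs. Compare that with each metric's agreement between two sets of twelve listeners. Weak replication points to noise. Strong replication with much weaker agreement between metrics points to metric dependence, which recruitment is unlikely to cure. The gap can be large, but evidence across sound sets is limited, so rely on your own comparison.

5. Under each metric, test lateral against primary depth with a paired signed-rank test across networks. Verify that the ordering vanishes with weights permuted within layers.

6. Run your decoders at both sets of assigned layers. Give the figure one column per metric, with primary versus lateral depth above, one point per network, and decoding below.

Make the word-versus-acoustics contrast your headline only if both columns support it, and attach the metric's name to any disputed layer. If only the depth ordering holds, report that lateral cortex matches later stages. Even with full agreement, decoding words from a matched layer does not show that cortex performs the same computation.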